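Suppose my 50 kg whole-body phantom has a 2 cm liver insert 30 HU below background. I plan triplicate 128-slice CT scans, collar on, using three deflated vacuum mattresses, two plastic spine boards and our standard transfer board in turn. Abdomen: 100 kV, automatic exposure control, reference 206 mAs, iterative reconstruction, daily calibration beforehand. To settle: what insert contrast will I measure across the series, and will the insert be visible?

Measured contrast is the difference in mean CT number between the insert and the neighbouring liver, which reflects their difference in X-ray attenuation. Anything that shifts both equally, such as a small calibration offset, cancels. The stated 30 HU is taken to apply at 100 kV.

The supports could harden the beam or cast streaks across the liver. However, plastic boards and mattresses of polystyrene beads add little attenuation compared with an abdomen, roughly a centimetre or two of water at most along most paths. Insert and background see nearly the same spectrum, so the contrast should move by only a Hounsfield unit or two. Erasing it would take a local artefact approaching 30 HU, which would need something like a metal buckle or valve in the same slices. The collar lies well outside them.

Added attenuation could also raise noise enough to hide the insert. Automatic exposure control will largely compensate, and a 50 kg phantom leaves ample tube output in reserve. Pixel noise of roughly 10 to 15 HU is plausible in routine slices, giving a contrast-to-noise ratio of about 2 to 3. A 2 cm disc covers hundreds of pixels, so without an insert, patches of that size would differ by only a few HU. Iterative reconstruction may soften the edge, but should preserve the central value of an object this large.

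The insert should therefore measure about 30 HU below background throughout, roughly 27 to 33 HU with a central region of interest on 3 to 5 mm slices, and it should be visible with all six supports. Differences between devices are more likely to appear as modest changes in tube current, dose and noise than in contrast.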